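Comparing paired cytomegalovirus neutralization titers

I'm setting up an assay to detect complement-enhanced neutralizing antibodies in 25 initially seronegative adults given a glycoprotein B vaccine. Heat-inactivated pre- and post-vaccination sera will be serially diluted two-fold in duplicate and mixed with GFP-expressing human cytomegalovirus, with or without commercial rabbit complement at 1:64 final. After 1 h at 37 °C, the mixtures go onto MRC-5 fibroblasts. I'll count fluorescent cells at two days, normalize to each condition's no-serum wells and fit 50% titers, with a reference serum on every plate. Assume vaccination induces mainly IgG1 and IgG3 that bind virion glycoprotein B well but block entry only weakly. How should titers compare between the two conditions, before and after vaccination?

What differs between the two conditions besides antibody-directed complement activity? My first thought is that rabbit serum could itself reduce infectivity or harm the fibroblasts. At 1:64, about 1.6%, I'd expect a modest effect at most. It is also present at the same concentration in that condition's no-serum wells, so a proportional loss cancels. Cancellation would fail if the human serum added its own complement, but heat inactivation removes that. Natural antibodies might recruit some rabbit complement at the lowest serum dilutions, though each person's pre-vaccination sample would reveal this.

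I also wonder about the species mismatch. To erase the enhancement, rabbit C1q would have to recognize human antibodies poorly. In fact, human IgG1 and IgG3 activate rabbit complement well, and antibodies clustered on glycoprotein B should drive deposition that obstructs entry or damages the envelope. Human complement regulators carried on the virion may restrain rabbit complement less effectively, so the enhancement could be larger than with human complement. That limits extrapolation of its size to people, but shouldn't change the direction of this comparison.

I expect pre-vaccination titers to be at or below the detection limit in both conditions. After vaccination, titers should remain low or undetectable without complement and be clearly higher with it in most participants, as a rough estimate by several-fold or more. That pattern would support vaccine-induced, complement-enhanced neutralization, and the assay should detect it as planned. Where the titer without complement is undetectable, I'd report the fold enhancement as a lower bound.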